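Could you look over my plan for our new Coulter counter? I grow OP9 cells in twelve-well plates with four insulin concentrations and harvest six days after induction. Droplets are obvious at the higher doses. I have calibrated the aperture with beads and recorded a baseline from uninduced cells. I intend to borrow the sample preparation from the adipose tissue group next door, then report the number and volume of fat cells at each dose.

A tissue protocol normally keeps the floating cells and throws away the sediment, which here could mean throwing away your adipocytes. Expect your OP9 pellet to span all stages, approximately 7–40 µm, with plenty larger than 35 µm. Other cultures, including human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells, can yield buoyant adipocytes. The difference remains unexplained.

At each dose, run a thoroughly mixed, unspun portion through the counter, keeping it gently stirred. Spin the rest softly and retain all fractions. Examine the top, middle and bottom under a microscope with nuclear and lipid stains, since the counter cannot distinguish an oil drop from a similarly sized cell. Assess maturity from droplet pattern and diameter.

Next, compare the resuspended pellet's counts and sizes with the unspun reading, especially beyond 30 µm, because complete recovery by pelleting is unproven. If it falls short, look higher up for cells, and for free lipid from rupture.

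Should you need purified cells, lift off and wash any floating layer. For sinking adipocytes or specific size classes, use gentle size separation.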